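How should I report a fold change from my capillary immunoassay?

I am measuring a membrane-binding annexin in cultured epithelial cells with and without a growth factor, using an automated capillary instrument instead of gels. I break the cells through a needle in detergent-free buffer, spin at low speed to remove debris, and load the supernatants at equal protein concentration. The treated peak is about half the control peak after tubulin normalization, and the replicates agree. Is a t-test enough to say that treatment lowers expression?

Reporting "expression halved" could mistake protein that moved for protein that disappeared. Your debris can include plasma membrane, large organelles and whatever binds them. If treatment sends more annexin into that pellet, the instrument will show a reproducible drop that neither tubulin nor a t-test can correct. Treat the spin as a fractionation.

1. Most importantly, measure the total. Boil matched cells directly in an SDS buffer compatible with your instrument, without clearing. Shear viscous samples and compare equal cell equivalents.
2. Homogenize another set as usual. Save some input, spin the rest immediately, and record the g-force, since rpm depends on the rotor.
3. Resuspend each pellet to the volume of its supernatant. Boil input and both fractions in sample buffer, making sure they dissolve, and load equal volumes. Equalizing protein concentration would distort the proportions.
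4. Using the pellet and supernatant peak areas, calculate p = P/(P + S) for each condition. Confirm that P + S approximates the equivalent input.
5. Provided tubulin partitions alike in both conditions, check the treated-to-control ratios against this relation: supernatant ratio = total ratio × (1 − p_treated)/(1 − p_control).
6. If you need to resolve smaller membranes, spin the supernatant successively faster, matching volumes each time, and identify the fractions with compartment markers.

A higher p with an undiminished total means redistribution. A lower total with unchanged p means reduced abundance. Both can happen together, but investigate transcription or degradation only once the total has changed.

If p shifts, check that cell breakage was comparable and image the annexin against a membrane marker. Aggregates and intact cells also sediment, so pelleting does not prove membrane recruitment.

There is little basis for predicting p in your cells, so measure it in independent preparations. If it is negligible or equal across conditions, your supernatants are adequate.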